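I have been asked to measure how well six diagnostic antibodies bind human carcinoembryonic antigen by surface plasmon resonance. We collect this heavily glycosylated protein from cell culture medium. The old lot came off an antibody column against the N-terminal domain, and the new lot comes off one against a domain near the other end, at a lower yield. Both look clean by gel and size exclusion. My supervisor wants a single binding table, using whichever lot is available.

Cells secrete this protein as a mixture of glycoforms, and each lot is the share that one antibody retained. A column keeps whole molecules, so it can also enrich particular glycans on domains it never touches. I therefore cannot treat the lots as interchangeable, even for antibodies against the middle domains. Clean gels would not reveal the difference.

I will split one harvest across both columns and a less selective purification, record recoveries, and finish with identical size exclusion. Then I will test all six antibodies at matched antigen capture, comparing binding level and dissociation separately. I must not normalize to a distant epitope, since it may have shifted too. Fab titrations will give stoichiometry as (maximum Fab response / captured antigen response) × (antigen mass / Fab mass). I will check any differences against site-specific glycan mass spectrometry.

I know this effect from HIV Env, and its size and direction here need measuring. The final table will use one preparation that preserves the epitopes we need, with its column stated.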